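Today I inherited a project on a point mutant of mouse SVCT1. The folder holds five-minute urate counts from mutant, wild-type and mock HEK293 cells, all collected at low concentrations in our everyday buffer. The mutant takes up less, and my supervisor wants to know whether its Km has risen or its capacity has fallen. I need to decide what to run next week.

A quick fit could blame the wrong parameter, since these dilute points reveal only Vmax/Km. I need millimolar urate, and pH 10 would dissolve it.

It would be just as hasty to dismiss that buffer because half the urate becomes dianion and alkali sounds harsh. Wild-type SVCT1 transports about as much urate in five minutes at pH 10 as at 7.4. That is my starting expectation, although it rests on little replication and the mutation could change it.

So I'll begin with 10 µM label on all three cell types at each pH, keeping sodium equal and using 20 mM CAPS on the alkaline side. I'll check the time course and cell integrity too. Dividing counts/mg/min by medium counts/µL and subtracting mock gives me net clearance.

If each protein's pH ratio is convincingly near one, I'll titrate to 1.5 mM at pH 10, multiply clearance by concentration and fit v = Vmax × S/(Km + S). Otherwise I'll stick to neutral clearance. Any fitted answer applies to pH 10, and if the mutant's Km approaches my highest dose, I'll say the question remains open.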